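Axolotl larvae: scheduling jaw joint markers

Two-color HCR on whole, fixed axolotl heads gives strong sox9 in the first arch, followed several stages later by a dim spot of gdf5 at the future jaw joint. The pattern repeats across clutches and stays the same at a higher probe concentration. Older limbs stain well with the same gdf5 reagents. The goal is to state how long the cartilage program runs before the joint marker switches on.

**Possible fault:** The interval may reflect when gdf5 becomes abundant enough to see in a whole mount. Faint expression in compact facial mesenchyme can go undetected in every clutch, even with more probe. Successful limb staining cannot certify absence in the arch.

**Remedy:** Date both transcripts on fresh-frozen sections.

1. Embed staged, unfixed heads in OCT and freeze them at once. Cover all stages previously scored as lacking gdf5.
2. Keep consecutive 12–20 µm sections throughout the arch, since the joint is easily skipped.
3. Fix on the glass with cold 4% paraformaldehyde for roughly 15 minutes, dehydrate in ethanol, and rinse in PBS.
4. Perform HCR with gdf5 in the cleanest channel and identical imaging settings throughout.
5. Look for signal above no-probe background on successive sections in several animals, moving earlier until none remains.

**Interpretation:** Quote each earliest detection with its preparation, and claim a lag only if the sections retain it. This advice rests on a qualitative observation in mice, so use matched stages to judge any delay in axolotl.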